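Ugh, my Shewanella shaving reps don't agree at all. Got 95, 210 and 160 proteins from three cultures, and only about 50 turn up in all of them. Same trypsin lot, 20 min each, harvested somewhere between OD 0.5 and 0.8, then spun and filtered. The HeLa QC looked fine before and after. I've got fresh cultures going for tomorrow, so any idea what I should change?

My best bet is variable lysis, with the spread in harvest density contributing. The good HeLa runs make the instrument an unlikely cause. Before tomorrow, compare the share of intensity from ribosomal proteins, EF-Tu and GroEL in your three runs. If it rises with protein count, the 210 sample is probably just the leakiest. If the extras are mostly weak, single-peptide hits, suspect low input and inconsistent recovery instead.

Here is what I'd change.

1. Handle the cells gently. Spin at about 3,000 g for 10 minutes, wash twice and resuspend without vortexing in PBS with 20% sucrose. Process them immediately, and remove the supernatant well clear of the pellet before filtering, since forcing cells against a filter can rupture them.
2. Harvest every culture at OD 0.5, with identical flasks, volumes and shaking. Shewanella changes its outer membrane cytochromes with oxygen availability, so aeration matters as well as growth phase.
3. Match the cell input and enzyme dose. A reasonable start is 25 mL of culture resuspended in 1 mL, with 5 µg trypsin for 10 to 15 minutes at 30°C. Stagger the tubes so that their exposure times really match.
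4. Standardize recovery with low-binding tubes and filters, digest the filtrates overnight with fresh trypsin, and desalt everything together. Spiking standard peptides before cleanup will reveal uneven losses.
5. Include a no-trypsin aliquot from each culture, with the same overnight digestion. Check propidium iodide staining before and after shaving, since plate counts can miss slight lysis.

If you can, shave one culture in triplicate too. Disagreement there points to handling, whereas agreement points back to the cultures. Search all the runs together with match between runs and compare intensities, because list overlap exaggerates differences near the detection limit.

Should lysis remain high, switch to sulfo-NHS-SS-biotin labeling. Keep your shared 50 in the meantime, as finding MtrC and OmcA or their homologs among them would suggest that the shaving itself works.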